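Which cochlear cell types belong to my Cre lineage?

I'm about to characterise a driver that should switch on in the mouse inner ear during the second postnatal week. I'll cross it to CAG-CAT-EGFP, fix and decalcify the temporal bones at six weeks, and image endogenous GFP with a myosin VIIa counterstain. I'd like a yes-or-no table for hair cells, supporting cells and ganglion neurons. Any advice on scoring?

Every "no" in your table would depend on unamplified fluorescence from one reporter. In the four-week P0-Cre nose, that same readout misses receptor neurons revealed by amplified ROSA26-lacZ staining. Labs have had mixed results, and for the cochlea this is a risk to check.

Breed a ROSA26-lacZ cohort too. Detect β-galactosidase with tyramide alongside your cell markers, thresholding against Cre-negative ears.

Why are the nasal neurons missed? CAG may be silenced, or GFP may be too weak after fixation and decalcification. Neither is established, and you should add the cross under either explanation. The distinction affects whether anti-GFP could help, so compare native and tyramide-amplified GFP on adjacent sections from several mice. Clearly higher counts favour amplification, while matching positive counts make it unnecessary. Both allow partial silencing. No labelling either way leaves silencing, failed recombination and true absence unresolved.

Use early ubiquitous Cre to check expression at six weeks. It cannot vouch for postnatal recombination, so validate that separately in week two. Enter "no" only when these controls work and both reporters are negative after thorough sampling.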